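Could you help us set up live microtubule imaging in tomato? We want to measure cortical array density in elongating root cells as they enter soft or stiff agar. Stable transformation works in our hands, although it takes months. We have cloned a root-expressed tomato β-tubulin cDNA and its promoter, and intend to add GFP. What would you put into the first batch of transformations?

I would transform two constructs together, your wild-type fusion and a version with one threonine changed to alanine. In Arabidopsis, ordinary GFP-TUB4 marks shoot microtubules yet remains diffuse in roots, while T166A gives strong root labelling. The residue is widely conserved, but the benefit in tomato needs testing.

1. Align your protein with Arabidopsis TUB4. Confirm that it has threonine at the position matching residue 166, counted from tubulin's initiator methionine, and change that to alanine.
2. Give both versions N-terminal GFP and the native promoter. Avoid compensating with 35S, since overexpressed GFP-TUB4 harms Arabidopsis seedlings.
3. Aim for about ten independent lines each, and judge them in elongating root cells. Regenerating shoots cannot tell you how roots will label.
4. Count filaments crossing a line through each cell and divide by its length. Use tubulin immunostaining to confirm that the fluorescence represents the array.
5. Check root elongation, skewing and twisting against untransformed tomato.

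Start the agar experiment once a line passes both the labelling and growth checks.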